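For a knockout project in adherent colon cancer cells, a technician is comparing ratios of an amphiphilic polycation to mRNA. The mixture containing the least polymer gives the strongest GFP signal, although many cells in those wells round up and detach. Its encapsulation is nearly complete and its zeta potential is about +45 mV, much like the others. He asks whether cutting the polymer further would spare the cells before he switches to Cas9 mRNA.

**Why might cutting the polymer fail?**

That remedy assumes excess polymer is doing the damage. However, these carriers can aggregate when polymer is scarce, while binding and charge still look excellent. Large clumps are thought to fall onto the cell layer and overdose it, which would explain the brightness and the detachment together.

**Which experiment would distinguish the explanations?**

He should size every mixture by dynamic light scattering at the age when it normally goes onto cells. If the brightest is micron-sized, he should prepare that exact composition in both his usual buffer and one near pH 5.4, where more amines are protonated. He then compares diameter and viability, including wells given each buffer alone and polymer alone. Smaller particles and healthier cells at an unchanged polymer dose point to aggregation.

**How should he pick the editing condition?**

He should first try two and four times as much polymer at the same RNA dose, then compare editing among the dispersed, tolerated mixtures. A severalfold reporter advantage may buy only a little extra editing. The supporting evidence is limited, and free polymer can itself become toxic, so he needs viability readings at each ratio.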